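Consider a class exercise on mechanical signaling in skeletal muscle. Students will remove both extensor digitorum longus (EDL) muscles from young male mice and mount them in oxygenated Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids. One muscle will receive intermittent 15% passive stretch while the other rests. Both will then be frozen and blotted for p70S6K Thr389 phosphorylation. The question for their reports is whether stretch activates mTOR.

The choice of bath becomes critical when the endpoint is protein synthesis. In this buffer, stretch activates mTOR in mouse EDL without detectably raising synthesis, so that endpoint calls for high-glucose DMEM and direct measurement of tracer incorporation. These students, however, are asking only about mTOR activation. Thr389 phosphorylation depends on mTOR and rises with stretch in the supplemented buffer, which makes it a suitable readout. Run the exercise as written, divide the phosphorylated signal by total p70S6K, and compare each stretched muscle with its resting partner.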